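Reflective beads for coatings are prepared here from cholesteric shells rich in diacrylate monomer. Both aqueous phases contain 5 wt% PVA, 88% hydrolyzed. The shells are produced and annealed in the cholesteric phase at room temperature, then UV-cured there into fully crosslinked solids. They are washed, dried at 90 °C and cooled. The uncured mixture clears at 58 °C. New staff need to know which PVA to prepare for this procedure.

1. Prepare the usual 88% hydrolyzed PVA, because it protects shells well while they remain cholesteric. Grades of 98% or above are needed when fluid shells must cool back from the isotropic phase, which can burst them within seconds.
2. Anneal and cure at room temperature as written, because this fixes the ordered texture before any heating.
3. Wash, dry and cool as normal. Although the oven exceeds the uncured mixture's clearing point, the beads are crosslinked solids by then. They no longer undergo that transition, so drying gives no reason to change grade.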